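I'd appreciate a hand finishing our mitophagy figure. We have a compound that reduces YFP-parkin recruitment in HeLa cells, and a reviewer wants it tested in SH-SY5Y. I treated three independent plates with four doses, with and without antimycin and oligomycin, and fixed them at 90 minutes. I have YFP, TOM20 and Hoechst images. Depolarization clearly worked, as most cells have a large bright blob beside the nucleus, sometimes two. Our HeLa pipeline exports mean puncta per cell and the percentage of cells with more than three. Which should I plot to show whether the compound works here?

Build the figure on punctum intensity and total area, which you can get from your existing images. A blob that loses half its parkin still counts as one object, so counts can detect depolarization and miss partial inhibition. The cutoff of more than three would label most of your responders negative. Make this choice now, from the controls' appearance, before seeing any treatment p-values.

1. Inspect segmentation outlines in both sets of controls. Raise the HeLa size ceiling if it rejects the blobs.
2. In each cell, add up the punctum areas. Then divide mean YFP fluorescence inside the puncta by the mean in that cell's remaining cytoplasm, which helps offset uneven expression. A cell lacking puncta gets zero area and no ratio, so also report how common those cells are.
3. Summarize by well and rate each measure's control separation with (median₁ − median₂)/√(MAD₁² + MAD₂²). The groups are depolarized and untreated wells, and MAD is 1.4826 times the median absolute deviation across wells. If possible, confirm that weaker depolarization gives an intermediate value. That check is worthwhile because the evidence favoring these readouts is narrow and cannot predict how much counting would miss for your compound.
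4. Run a short time course. SH-SY5Y cells may recruit more slowly than HeLa cells, and your compound may simply postpone the response.
5. Plot area, intensity ratio and counts for all doses, with and without depolarization, showing each independent plate.
6. Use Hoechst to check for cell loss and TOM20 to look for altered mitochondrial clustering, which can change punctum area by itself.

If area and intensity fall while counts stay similar, and those checks are clean, you can tell the reviewer that the data support reduced recruitment at 90 minutes. Flat counts alone would leave the question unanswered.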